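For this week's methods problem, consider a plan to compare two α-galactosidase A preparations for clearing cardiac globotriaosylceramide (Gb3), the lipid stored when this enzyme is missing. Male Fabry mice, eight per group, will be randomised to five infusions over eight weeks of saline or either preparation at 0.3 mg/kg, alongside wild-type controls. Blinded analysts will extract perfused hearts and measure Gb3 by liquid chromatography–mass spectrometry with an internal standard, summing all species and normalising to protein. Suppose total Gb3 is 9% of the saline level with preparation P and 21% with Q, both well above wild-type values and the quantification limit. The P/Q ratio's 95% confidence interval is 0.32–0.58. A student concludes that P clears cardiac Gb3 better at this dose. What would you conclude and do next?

Nine divided by 21 is about 0.43, so hearts given P hold less than half the Gb3 of those given Q, and the interval puts that at 42% to 68% less. Against saline, the reductions are 91% and 79%. I want to see whether anything besides better lowering of cardiac lipid could produce that gap.

Both treatments remove most of the signal, so I wonder about a floor. Yet both values sit well above wild type and the quantification limit, and approaching a floor would tend to compress a difference. Could blood lipid be responsible? The hearts were perfused, and the little plasma remaining could hardly supply twelve percent of an untreated heart's store. A shift among acyl-chain species might fool an assay following just one, but all species were summed. The internal standard addresses recovery, and protein content would have to differ more than twofold to explain the ratio.

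Timing deserves a thought. Infusions come about fortnightly, and from what I know of this enzyme, it leaves plasma within minutes to hours and persists in tissue for days. Lipid can therefore rebuild between doses, and P might win by lasting longer, entering cells better or provoking fewer antibodies. On a shared schedule, however, those are explanations of its advantage. The same goes for greater activity per milligram, since the claim concerns equal mass doses.

I also know that a whole-heart extract pools vascular, interstitial and muscle cells, so it cannot show which were cleared or whether function improved. The student claims neither. Nor does the student claim that P is 2.3 times as potent, which a single dose could not establish. Eight mice per group is modest, but the interval already reflects that, and allocation was randomised and analysis blinded.

I am confident that the student is right, taking clearance in its usual sense of net reduction in stored lipid. My next step is to write up the result as it stands: at 0.3 mg/kg on this schedule, P left about 57% less total cardiac Gb3 than Q in male Fabry mice.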